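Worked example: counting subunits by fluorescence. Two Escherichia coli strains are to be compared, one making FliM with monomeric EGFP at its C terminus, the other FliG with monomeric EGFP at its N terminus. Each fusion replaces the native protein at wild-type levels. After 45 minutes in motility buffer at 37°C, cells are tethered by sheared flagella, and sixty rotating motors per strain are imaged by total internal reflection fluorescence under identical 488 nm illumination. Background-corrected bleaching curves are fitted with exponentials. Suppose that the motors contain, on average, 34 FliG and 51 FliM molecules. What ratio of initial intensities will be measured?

Each subunit carries one EGFP, so the fitted intensity at time zero, before bleaching, is proportional to subunit number. Both strains use the same fluorophore under the same conditions, so brightness and the fraction matured should essentially cancel in a ratio.

The evanescent field weakens with distance from the coverslip, which could matter if the tags sat at different depths. However, both lie in the C ring, within roughly 10 nm of each other, while the field decays over about 100 nm. Any bias is around 10% at most.

The measured FliM to FliG ratio will therefore be close to 51/34, or about 1.5.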